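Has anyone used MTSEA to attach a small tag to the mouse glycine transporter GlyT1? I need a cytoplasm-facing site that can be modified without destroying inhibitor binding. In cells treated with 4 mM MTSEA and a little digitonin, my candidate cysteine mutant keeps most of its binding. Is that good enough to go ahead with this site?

Top answer: Not yet, because the surviving binding may come from transporters that MTSEA never reached. Even millimolar amounts can enter cells poorly. Repeat your treatment across a range of MTSEA concentrations at increasing digitonin doses, from zero to beyond 25 μg/mL. Wash, and normalize binding to cells given the matching detergent dose alone. Choose the lowest dose that gives maximal inhibition while those controls retain clear membrane binding. Consider your site tolerant only if binding persists once neither additional detergent nor additional reagent reduces it further.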